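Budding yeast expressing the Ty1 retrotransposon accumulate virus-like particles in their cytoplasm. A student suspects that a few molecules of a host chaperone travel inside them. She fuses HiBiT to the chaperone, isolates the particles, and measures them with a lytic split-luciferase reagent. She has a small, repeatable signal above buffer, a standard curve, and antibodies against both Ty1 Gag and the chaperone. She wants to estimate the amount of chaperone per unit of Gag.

Start by listing the possible sources of light. The reagent contributes some, the tag contributes some by complementing LgBiT, and the particles may contribute some of their own. Untagged MMLV particles bearing VSV-G can do so even when buffer and untransfected conditioned medium read almost nothing. Weak complementation by particle peptides is a possible but unproven cause. Whether Ty1 behaves similarly is unknown, so the student must measure it.

Subtracting buffer removes the reagent term and leaves T = S + kPt. Here T is the tagged reading, S is the light due to the tag, Pt is the particle input, and k is the background per unit input. This equation has two unknowns, S and k. Repeating the measurement cannot separate them, and neither can dilution, which reduces both terms together. For a scarce chaperone, kPt could be all of T.

Particles without the tag supply the missing equation, U = kPu. Substituting k = U/Pu gives

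S = T − U × (Pt/Pu).

The procedure follows from what that expression requires.

1. The value of k must be shared, so grow tagged and untagged versions of the same strain together and isolate their particles identically. Make about three independent preparations.
2. The inputs must be independent of HiBiT, so measure Gag by quantitative immunoblot.
3. The readings must be comparable and proportional to input, so run both types undiluted, at 1:10 and at 1:100 on a single plate with buffer and standards. Subtract buffer and calculate S within the linear range.
4. Background varies between preparations, so scale the untagged readings to Pt and find their standard deviation. If S exceeds three times that value, convert it with the curve and divide by Gag. Otherwise, report the chaperone as undetected above particle background.
5. Verify a weak positive with the chaperone antibody. To place it inside the particles, use protease protection or fractionation with untagged controls, since background from internal proteins could also appear protected.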